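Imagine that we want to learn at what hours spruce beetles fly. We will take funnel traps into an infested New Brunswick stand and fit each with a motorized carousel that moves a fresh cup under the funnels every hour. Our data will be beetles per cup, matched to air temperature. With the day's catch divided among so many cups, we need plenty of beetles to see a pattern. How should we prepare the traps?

The carousel changes only where a beetle lands after capture. We still have a funnel trap in an infested New Brunswick stand, where MCOL, seudenol and spruce terpenes catch several times as many spruce beetles as the commercial Atlantic lure. Buy the obvious product, and your hourly counts will be needlessly thin.

Use racemic MCOL and racemic seudenol, each at 2 to 4 mg per day, with terpenes at 120 to 130 mg per day, all rated at 25°C. Omit frontalin. You will also get far fewer of the predator *Thanasimus dubius*. Sort out the eastern larch beetles before plotting anything.

Why does the blend do better? Perhaps it supplies the main compounds that eastern beetles make themselves. Or perhaps the pair is more attractive anywhere, through synergy or a larger total dose. That remains unsettled, as does whether dropping frontalin contributes. The uncertainty matters if you move the apparatus to another region, where you should compare lures before switching. In our stand either explanation leads to the same choice, so we bait with the blend.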